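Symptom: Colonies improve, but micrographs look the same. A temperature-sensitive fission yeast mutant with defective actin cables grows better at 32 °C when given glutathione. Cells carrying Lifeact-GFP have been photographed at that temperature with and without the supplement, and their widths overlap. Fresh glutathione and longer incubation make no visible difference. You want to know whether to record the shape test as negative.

Width in a tagged strain reflects both treatment and reporter, and Lifeact can itself partly normalise shape. Masking is only sparsely documented, so test it. Measure calcofluor-stained mutant and wild type, with and without Lifeact and glutathione. Calculate untreated minus treated width per replicate. If the reporter changes this difference or the starting width, believe the untagged cells. If those also fail to respond, delete a glutathione-degrading enzyme and repeat, including untreated double mutants. Rescue emerging there suggests that intact glutathione acts, whereas needing more for growth suggests nutrition.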